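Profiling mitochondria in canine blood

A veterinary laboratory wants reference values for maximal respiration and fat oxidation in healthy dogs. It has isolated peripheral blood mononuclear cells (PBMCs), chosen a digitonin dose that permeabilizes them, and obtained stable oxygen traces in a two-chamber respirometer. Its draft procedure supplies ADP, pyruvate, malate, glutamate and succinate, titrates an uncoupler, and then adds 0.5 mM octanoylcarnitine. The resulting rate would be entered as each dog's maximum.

An extra fuel is not always harmless. In permeabilized human PBMCs and platelets, this dose of octanoylcarnitine can reduce uncoupled flux, making later readings too low. The evidence amounts to illustrative traces, and the effect has not been reported in mouse heart or brain. Canine cells need their own test, so begin by measuring the two endpoints separately.

1. Determine electron transfer capacity, E, without octanoylcarnitine. This is the main safeguard. Record the ADP-stimulated rate, P, on pyruvate, malate, glutamate and succinate, then titrate uncoupler to the highest flux. Titrate again after any further substrate, since the optimum can move.

2. Determine fatty acid oxidation in the other chamber while it is coupled. Give ADP and 0.1 mM malate, then octanoylcarnitine, then cytochrome c. Subtract the low-malate rate from the rate after cytochrome c. You may then add the remaining substrates and uncouple, but call that rate maximal only if it matches an equivalent run without octanoylcarnitine.

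3. Bring both chambers to an uncoupled state with succinate, glycerophosphate and rotenone. Unequal rates may mean too little uncoupler. Equal rates cannot rule out NADH pathway inhibition, because rotenone has blocked that route. Finish with antimycin A and subtract the residual consumption from your readings.

4. Compare E with P. When E is clearly smaller, look for inhibition, drift or a wrong uncoupler dose.

5. In pilot aliquots, inject octanoylcarnitine at the uncoupled plateau. Calculate the fractional loss as 1 − (flux after/flux before), using antimycin-corrected readings near the injection. Run a vehicle control to account for drift. A drop by itself does not mean that the dog oxidizes fat poorly.

6. When a small dog yields cells for only one chamber, choose the more important endpoint. Read E before any octanoylcarnitine, accepting that a late addition cannot measure fat oxidation capacity. To obtain both, first validate early addition in a few paired runs.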